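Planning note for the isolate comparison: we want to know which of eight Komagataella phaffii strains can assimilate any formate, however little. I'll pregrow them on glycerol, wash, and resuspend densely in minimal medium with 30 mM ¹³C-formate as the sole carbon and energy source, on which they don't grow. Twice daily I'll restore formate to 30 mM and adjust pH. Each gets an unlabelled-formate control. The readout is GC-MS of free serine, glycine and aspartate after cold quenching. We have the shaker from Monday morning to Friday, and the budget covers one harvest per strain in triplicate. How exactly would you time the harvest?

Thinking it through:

Would the longest incubation reveal the weakest assimilation? It might if label accumulated in new protein. But you are measuring small free pools that turn over, so their enrichment mostly reflects recent supply. Formate can reach serine through folate in a few steps, which should take hours rather than days.

What else changes by Friday? Feeding and pH adjustment make formate exhaustion and alkaline drift small concerns. Oxidising formate also supplies some energy. Still, these cells cannot grow. I expect them to slow their biosynthesis and break down protein and reserves made from unlabelled glycerol. That releases unlabelled amino acids into the very pools you measure, so enrichment could peak and then fall. Would all eight strains decline together? I doubt it. A late negative could simply mark a strain that copes badly with starvation.

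Does the unlabelled control protect against that? No, it only establishes natural abundance and background. It also cannot reveal refixation of labelled carbon dioxide, which pyruvate carboxylase can pass into aspartate. I would therefore trust serine most, although even its label can reflect exchange without net carbon gain.

Should I harvest within an hour or two, then? That risks missing strains that adjust slowly after glycerol. One day seems the best compromise. I am fairly confident that waiting longer offers little, but less sure of the exact optimum.

I would pregrow from Monday morning, wash and start labelling on Tuesday morning, and restore formate and pH that evening and early Wednesday. Stagger the starts so that every flask, including controls, gets its last feed two hours before quenching. Score strains by excess label in serine, with glycine as support, and do not count aspartate alone. Harvest on Wednesday morning, 24 hours after each resuspension.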